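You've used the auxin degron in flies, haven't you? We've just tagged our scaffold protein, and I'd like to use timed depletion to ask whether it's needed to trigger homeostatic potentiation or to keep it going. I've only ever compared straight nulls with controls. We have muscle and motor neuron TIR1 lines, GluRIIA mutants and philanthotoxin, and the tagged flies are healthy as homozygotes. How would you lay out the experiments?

I haven't used it myself, but I'd deplete before PhTx to test acute PHP, and deplete in third instar GluRIIA larvae, which have already compensated, to test maintenance. Run each with muscle and neuronal TIR1 separately.

First establish the depletion time by staining after 2, 6 and 24 hours on food containing 1 mM auxin, going up to 10 mM if needed. Use the shortest effective exposure, then record with or without ten minutes of 20 µM PhTx, or with or without GluRIIA, aiming for twelve cells per group.

PHP is sometimes triggered normally but not expressed in low calcium (0.3 to 0.5 mM), so retest any block at 1.5 mM in voltage clamp, even with muscle depletion. If it recovers, apply PhTx in low calcium and record immediately at 1.5 mM. Full compensation argues that induction was intact.

Include auxin without TIR1 and TIR1 without auxin, since degradation can be leaky. Acute and chronic PHP differ mechanistically, so the strongest maintenance evidence is GluRIIA compensation that is present before auxin and lost afterwards at both calcium levels.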